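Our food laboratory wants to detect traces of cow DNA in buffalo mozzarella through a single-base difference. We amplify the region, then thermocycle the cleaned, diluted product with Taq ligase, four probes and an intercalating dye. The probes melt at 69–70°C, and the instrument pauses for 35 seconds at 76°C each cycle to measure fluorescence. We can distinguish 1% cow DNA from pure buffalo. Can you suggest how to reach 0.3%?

Fluorescence in these assays includes falsely joined probes, and some joining apparently happens during measurement itself, even 5–10°C above predicted probe Tms. Pure buffalo therefore gives a signal that can bury traces of cow.

Reduce your pause to the instrument's reliable minimum, since saving ten seconds might improve the limit about threefold. Also redesign one probe per strand to melt at 65–67°C, which should discourage fleeting binding.

That estimate rests on little evidence. Confirm it with about 25 buffalo-only reactions, checking that 0.3% mixtures consistently cross threshold more than three of those reactions' standard deviations before their mean.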